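Dear student,

One or two bright blobs are all you see when certain cells recruit tagged parkin protein to damaged mitochondria. An inhibitor can drain much of the protein while leaving the blobs countable, so their number understates its effect.

Light scattering has its own version of this. Purified gene delivery particles stick together, probably by their surface sugars, and the instrument reports each huddle as one large particle. In both cases, something that looks single is a collection. Now to your project.

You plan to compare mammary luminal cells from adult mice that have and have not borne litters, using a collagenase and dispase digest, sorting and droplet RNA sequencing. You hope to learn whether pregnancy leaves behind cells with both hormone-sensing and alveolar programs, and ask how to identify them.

Your barcodes may be collections too. These lineages are joined by tight junctions, and an unbroken pair would show both programs, inventing your hoped-for population. You cannot inspect a barcode as you can a blob, so you must work from its contents.

Don't rely on the advertised doublet rate. Even sorted epithelia give estimates as high as roughly 30%, probably because neighbors cling. In each mouse, compare the mixed cluster with a half-and-half average of its parents' profiles. Set it aside as putative doublets if the correlation reaches 0.99, UMI and gene counts exceed both parents', DoubletFinder calls gather there and no marker distinguishes it. Otherwise, stain sections for both programs within individual cells before giving it a name.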